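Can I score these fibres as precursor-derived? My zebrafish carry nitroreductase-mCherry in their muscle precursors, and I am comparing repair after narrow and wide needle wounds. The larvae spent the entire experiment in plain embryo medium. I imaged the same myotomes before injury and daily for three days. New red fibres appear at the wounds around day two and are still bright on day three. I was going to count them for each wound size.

Subtract the fibres that were red before injury, and count the new ones as precursor-derived repair, just as you intended.

Red fibres can mislead when metronidazole ablation is followed by wounding. Dying precursors then apparently release mCherry that enters injured fibres, making them briefly red without any fusion, and those fibres must be excluded. Your larvae stayed in plain medium, and nitroreductase does not ablate cells without its prodrug, so that source of label is absent. Go ahead and compare the two wound sizes at matching times, remembering that wider wounds heal more slowly.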